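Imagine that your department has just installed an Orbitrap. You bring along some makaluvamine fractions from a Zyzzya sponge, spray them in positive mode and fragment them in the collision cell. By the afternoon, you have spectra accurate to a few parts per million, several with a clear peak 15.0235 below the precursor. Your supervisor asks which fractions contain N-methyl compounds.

That accuracy tells you that one carbon and three hydrogens departed. It cannot tell you whether they started out as a methyl group. Makaluvamine I has none, yet it can lose both •CH₃ and CH₄, apparently because its core rearranges. The departing formula is identical either way, so no amount of resolving power will help.

Spend your accuracy on the ions that remain. Check your calibration, determine the precursor formula, and look for the HCN and CH₃NO losses typical of unbranched makaluvamines. Now find the protonated core. Is it at 188.0818, or one CH₂ higher at 202.0975? If precursor and core both carry that increment, and no other substituent explains it, say "putative N-methyl". A reference spectrum match also earns that label. Methyl loss alone leaves the compound unassigned.

The evidence here comes from a single QToF near 40 eV, and your energy settings may not be equivalent. So inject makaluvamine I and its N-methyl relative, makaluvamine A, and see that you classify both correctly before answering your supervisor.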